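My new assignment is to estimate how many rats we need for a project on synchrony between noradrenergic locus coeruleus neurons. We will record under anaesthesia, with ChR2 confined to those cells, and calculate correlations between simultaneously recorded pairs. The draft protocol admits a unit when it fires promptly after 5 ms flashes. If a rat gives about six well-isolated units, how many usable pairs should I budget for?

The 5 ms entry rule catches my eye. It misses slow responders in rat locus coeruleus, roughly a third to a half of light-excited units, judging from few cells. Six excited units would give three to six pairs instead of fifteen.

I'll count units excited by pulses up to 1 s as provisionally tagged, noting the lengths needed. Labs' results differ, so I'll check slices, expecting only labelled cells to be excited and otherwise reporting slow units separately. I'll budget n(n − 1)/2 pairs per rat, at most fifteen, with n including slow responders.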